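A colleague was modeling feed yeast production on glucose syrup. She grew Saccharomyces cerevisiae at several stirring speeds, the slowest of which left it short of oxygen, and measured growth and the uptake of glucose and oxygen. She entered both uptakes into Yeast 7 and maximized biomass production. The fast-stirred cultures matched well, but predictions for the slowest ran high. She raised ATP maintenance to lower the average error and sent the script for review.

The maintenance change should be undone for now. It charges every culture more energy, including those that already fit, and cannot repair a network error. She was right to constrain oxygen, but Yeast 7 contains a loop through an unsupported mitochondrial aspartate transport reaction. The loop probably supplies energy without respiration, which would explain why the fast-stirred cultures look fine. The revision should go as follows.

1. Keep glucose exchange (r_1714) and oxygen exchange (r_1992) fixed at the measured rates, with uptake negative.

2. Set the bounds of r_1117 to (0, 0) at every stirring speed. Its assigned protein, Agc1, is documented to transport glutamate and to exchange aspartate for glutamate, and neither function justifies this reaction. Leave the genuine exchanger open.

3. Maximize growth with the reaction open and closed. Plot predicted minus measured growth against the ratio of glucose to oxygen uptake. The excess at high ratios should shrink, while the good predictions should hardly move.

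4. One block may not be enough. If an excess persists, select the worst culture, fix growth at its predicted optimum and minimize the sum of absolute fluxes. Look for unusually large exchanges and internal fluxes far above glucose uptake. Minimization removes idle cycling, so a loop that remains is probably contributing to growth.

5. Compare each reaction in that loop with what its protein is known to do. Close unsupported reactions one at a time, rerunning all cultures after each.

6. Only afterward consider fitting maintenance or rescaling. Report slope and residuals alongside correlation, since predictions can correlate well while all being too large.

If she changes model release, she should check whether it has the same fault, identifying the reaction by its equation. The correction is also untested without oxygen, so any anaerobic production would need separate validation.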